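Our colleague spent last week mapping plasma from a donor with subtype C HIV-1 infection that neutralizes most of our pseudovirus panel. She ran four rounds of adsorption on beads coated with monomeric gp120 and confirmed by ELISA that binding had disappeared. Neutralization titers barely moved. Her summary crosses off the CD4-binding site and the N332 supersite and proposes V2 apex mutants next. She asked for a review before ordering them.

The adsorption was done properly, but N332 belongs back on the list. Although familiar N332 monoclonals bind monomers, as many as half of broad plasmas that depend on this site may be only slightly depleted. Trimer preference or different glycans on recombinant protein could explain this. Her negative ELISA shows only that antibodies binding that preparation are gone.

She should order single and double N332-supersite glycan knockout pseudoviruses, whatever the beads showed. The doubles matter because these antibodies can use neighboring glycans. For each mutant, she should divide the parent's ID50 by the mutant's ID50, looking for losses in more than three backgrounds, preferably across subtypes. Apex mutants at positions 160, 166, 169 and 171 can run alongside.

She can then assign the dominant site from the median titer loss and the fraction of viruses affected, letting consistent knockout effects outweigh the failed adsorption. Laboratories disagree on how often N332 activity resists depletion, so she should compare both assays for each of our donors.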